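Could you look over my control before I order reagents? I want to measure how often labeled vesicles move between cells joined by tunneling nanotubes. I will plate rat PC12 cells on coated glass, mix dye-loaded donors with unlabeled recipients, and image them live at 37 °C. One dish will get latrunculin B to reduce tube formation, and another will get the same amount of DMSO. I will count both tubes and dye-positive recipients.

Your control suits these cells. Latrunculin B backfires in vegetative Dictyostelium AX2 amoebae, where 10 µM multiplies nanotubes and cytochalasin D is the replacement to validate. You have mammalian cells, in which it usually suppresses tubes, and PC12 is a line known to respond that way. Keep the matched DMSO dish and your live counts, which will show how complete the suppression is. As with any actin inhibitor, reduced dye transfer alone will not prove the route. Order the latrunculin B and run the experiment as designed.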